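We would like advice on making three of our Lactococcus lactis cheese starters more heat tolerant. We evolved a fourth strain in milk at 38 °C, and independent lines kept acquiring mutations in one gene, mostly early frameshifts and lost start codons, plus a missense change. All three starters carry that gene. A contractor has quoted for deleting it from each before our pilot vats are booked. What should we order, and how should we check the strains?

Hold the three deletions until you know which edit gives the tolerance. Your selection favoured particular sequence changes, and their disruptive appearance does not prove that they equal removal of the gene. Deletions often work, but one can have the opposite effect, leaving you with starters that are more heat sensitive. How often that happens is unknown.

First, order exact copies of a start loss, a frameshift and the missense change, each at the native locus in the unevolved fourth strain. Keep the rest of the gene and its promoter intact. Add one deletion in that background for comparison.

Next, compare these with the ancestor and evolved clones for growth in milk at 38 °C and at your normal temperature. Do not accept a salt challenge or heat-shock reporter as a substitute, because a deletion can agree on such proxies and still fail under selection.

Then transfer an allele that reproduces its evolved clone's tolerance into the three starters. Choose the deletion only if it performed equally well. Retest each edited starter against its own parent before the pilot, since genetic background can change the effect.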